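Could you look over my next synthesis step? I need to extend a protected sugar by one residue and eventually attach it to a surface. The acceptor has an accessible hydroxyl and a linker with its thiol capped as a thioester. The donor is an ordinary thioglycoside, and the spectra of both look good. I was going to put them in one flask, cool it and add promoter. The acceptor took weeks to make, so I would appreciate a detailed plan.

I would make one important change: keep your acceptor out of the flask until the donor has used up the promoter. Reagents that activate thioglycosides probably also attack thioesters, even at the far end of a linker. With everything premixed, either NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf may leave you with hardly any product. Activating the donor beforehand can raise that to something like 70%.

Try the following on a small portion, counting equivalents from the donor.

1. Make a 0.1 M solution of just the donor in dry dichloromethane. Give it half an hour of stirring with activated 4 Å sieves, then take it to −78 °C.
2. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane, aiming into the solution, and allow five minutes.
3. Use a microsyringe to add 1.0 equivalent of p-TolSCl. Resist adding extra, since leftovers could reach your linker.
4. Watch for the color to clear in seconds, and check that the donor spot disappears, typically inside ten minutes. If either test fails, hold back your acceptor and check the reagents.
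5. With the donor consumed, feed in 0.9 equivalent of acceptor in dichloromethane slowly along the cold wall.
6. Let the temperature climb to −20 °C over an hour. When no acceptor remains, quench with diisopropylethylamine and pass the mixture through Celite.

Don't take loss of acceptor as proof of coupling. Get a mass spectrum and verify the thioester by NMR. For S-acetyl, look near 2.3 ppm for the protons and 195 ppm for the carbonyl.

For scaling, divide your target mass by the product's molecular weight and the fractional yield to get moles of acceptor. Use 0.50 until you have your own figure.

This advice rests on few substrates and an unproven mechanism, so your linker is at risk without being certain to fail. Should the activated donor prove too short-lived, move to an imidate or add the sulfur after glycosylation.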